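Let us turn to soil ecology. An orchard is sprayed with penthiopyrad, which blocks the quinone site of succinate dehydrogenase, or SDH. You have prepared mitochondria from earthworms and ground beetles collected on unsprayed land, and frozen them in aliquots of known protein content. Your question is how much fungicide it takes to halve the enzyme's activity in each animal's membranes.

A quick result from the standard dye assay could make both animals look less sensitive than they are, and might even reverse their order. That assay supplies decylubiquinone, which competes for the pocket the fungicide occupies. How large the error is for SDH remains uncertain.

So let the membrane provide all the quinone, and measure electron flow from succinate to cytochrome c. Load equal uninhibited SDH activities, because the activity present affects IC50. With rotenone and cyanide in the buffer, preincubate with succinate and then fungicide. Add oxidized cytochrome c, record the rise at 550 nanometres, subtract the malonate-resistant rate and fit the concentration giving half the vehicle rate. To see the competition yourself, add 80 micromolar decylubiquinone to partly inhibited and vehicle reactions. Percent inhibition should drop.

Now, those electrons also cross complex III. Titrate again in both animals using glycerol-3-phosphate, which feeds the same native quinone without SDH. If that takes far more fungicide, SDH explains your result. If it doesn't, both complexes may be involved. Neither outcome tells you what dose harms a living worm.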